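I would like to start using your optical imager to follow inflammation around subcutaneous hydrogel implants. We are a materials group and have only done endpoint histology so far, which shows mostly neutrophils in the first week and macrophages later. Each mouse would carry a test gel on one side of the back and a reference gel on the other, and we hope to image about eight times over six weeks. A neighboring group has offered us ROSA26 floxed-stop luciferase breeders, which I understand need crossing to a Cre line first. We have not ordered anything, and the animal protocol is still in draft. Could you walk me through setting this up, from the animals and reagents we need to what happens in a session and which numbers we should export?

I would cross your breeders to LysM-Cre, which labels neutrophils and macrophages together, and keep histology to separate them. MRP8-Cre is nominally more neutrophil specific, but can give a skin glow that may hide even a heavy influx. Whether that happens over implants is uncertain, so check either line's contrast in live mice.

1. Allow three to four months for breeding. Use offspring heterozygous for both alleles, ideally albino, and check both strain backgrounds.
2. Put breeding, implantation, hair removal, injections and repeated isoflurane in the protocol, with spare sessions.
3. Order D-luciferin potassium salt. Prepare 15 mg/mL in PBS, filter sterilize and freeze aliquots in the dark.
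4. Pilot five mice, including sham pockets, to confirm contrast and size the study. Space gels well apart and away from incisions, alternate sides, and check that they transmit light similarly.
5. Image at baseline and on days 1, 3, 7, 14, 21, 28 and 42, clipping fur the day before.
6. At each session, inject 150 mg/kg intraperitoneally and place mice prone on the warm stage under 2% isoflurane, with eye lubricant. Use autoexposure and medium binning at the signal plateau, usually 10 to 20 minutes after injection (confirm this in the pilot).
7. Export total flux (photons/second) and average radiance from identically sized regions over each gel and untouched skin. Compare gels within each mouse, dividing their difference by that session's skin signal because background varies between sessions, and keep the raw files.

Test both gels for endotoxin first, since contamination can overwhelm a material difference.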